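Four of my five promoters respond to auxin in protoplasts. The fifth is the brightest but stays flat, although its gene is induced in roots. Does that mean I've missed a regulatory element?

Not necessarily. Since the flat construct is also the brightest, I'd first suspect that its baseline is hiding the response. Assuming a luciferase reporter, I'd consider these causes in order:

- Reporter made before treatment may swamp new synthesis. If you rest the cells overnight, try about four, six and eight hours alongside, since the best timing depends on the cells and promoter. For live firefly readings, you can also include about 0.5 mM luciferin during overnight recovery to run down the stored activity. For lysate assays, add auxin within a few hours of transfection.
- Too much plasmid may be pushing expression to its ceiling. Try fivefold and twentyfold less, keeping total DNA constant with empty vector.
- The detector may be saturated. Check that a tenfold dilution reads tenfold lower, and reduce the gain or sample amount if it doesn't.
- The response may need root factors that your cells lack, or protoplasting may already have switched the gene on. Root protoplasts would address the first, and longer recovery may help the second, though it also lets more reporter accumulate.

The most useful single check is qPCR for the endogenous gene in your protoplasts, with and without auxin, at the dose and time that work in roots. If it stays flat too, the cells are the likely problem and recloning is unlikely to help.

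If the native gene responds but your reporter stays flat even with a lower baseline, a missing element becomes a good bet. I'd then try more upstream sequence, followed by the introns and downstream region.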